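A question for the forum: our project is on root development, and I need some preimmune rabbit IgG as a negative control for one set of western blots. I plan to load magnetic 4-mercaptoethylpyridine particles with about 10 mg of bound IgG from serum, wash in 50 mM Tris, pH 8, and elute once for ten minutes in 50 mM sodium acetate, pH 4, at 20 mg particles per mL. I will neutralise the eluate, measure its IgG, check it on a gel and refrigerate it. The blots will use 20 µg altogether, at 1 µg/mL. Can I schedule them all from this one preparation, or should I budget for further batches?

Let's start with how much we need to recover. The blots require 20 µg, enough for 20 mL of antibody solution, and we have about 10 mg on the particles. An overall recovery of 0.2% therefore covers the whole set.

Could a single elution fall below that? The ligand binds IgG while its pyridine ring is uncharged, as it is in the pH 8 wash. Its pKa is about 4.8, so at pH 4 it is mostly protonated and repels the positively charged antibody. We are using the normal release conditions for this chemistry. Residual Tris could raise the pH a little, but the film left after magnetic separation is small beside the volume of acetate. Ten minutes and one elution may leave some IgG behind, yet even if we assume a poor recovery of 10%, we get 1 mg, fifty times our requirement.

Next we can ask whether the eluate might be too dilute. We haven't been given the particle capacity, but a deliberately low guess of 10 mg IgG per gram would mean a gram of particles and 50 mL of eluate. That same poor recovery would give us 20 µg/mL, still twenty times the working concentration.

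That leaves quality and storage. Rabbit IgG generally tolerates brief exposure to pH 4 followed by neutralisation, and it keeps for weeks in the refrigerator when handled cleanly, long enough for one set of blots. Some other serum proteins may come along, but the planned IgG measurement and gel will show whether we have enough intact, reasonably pure antibody before any is used.

The risk of running short is negligible. We can schedule all the blots from this one preparation and proceed as planned, with no further batches in the budget.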